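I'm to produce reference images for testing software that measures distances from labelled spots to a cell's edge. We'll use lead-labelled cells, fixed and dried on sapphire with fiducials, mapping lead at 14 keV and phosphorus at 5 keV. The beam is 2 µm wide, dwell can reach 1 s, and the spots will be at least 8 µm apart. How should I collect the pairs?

Resolution needn't trouble me, since the spots are four beam widths apart or more. But a reference assembled from two acquisitions is true only if the object keeps its geometry throughout. If acquiring one channel distorts it, the error gets built into the very standard used to judge other measurements.

The phosphorus channel is my suspect, because cells can shrink at 5 keV even after fixing and drying, probably from radiation dose. Spots mapped afterwards would lie too far inside the recorded edge, however well the fiducials matched. Our reference distances would be too long. Since other labs report mixed outcomes, I'll scan a spare twice to learn whether it happens here.

For the reference cells, I'll take a photograph, record all the 14 keV maps with full spectra, and only then go down to 5 keV. Focus and minimum dwell will be settled on spares. A closing photograph should reveal any contraction during that last scan. I'll accept a phosphorus edge only if it agrees with the first scan's zinc edge to about 2 µm, and otherwise trace the boundary from zinc or the opening photograph.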